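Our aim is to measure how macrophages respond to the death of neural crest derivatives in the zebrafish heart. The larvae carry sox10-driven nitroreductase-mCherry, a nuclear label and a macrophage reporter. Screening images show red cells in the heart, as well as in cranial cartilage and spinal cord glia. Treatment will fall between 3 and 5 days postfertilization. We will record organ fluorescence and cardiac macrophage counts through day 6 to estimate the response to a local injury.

We will pilot caudal vein injection of metronidazole, since bathing would create competing injuries wherever the transgene is expressed. With a gfap driver, this route can deplete cardiac cells without detectable retinal loss. That evidence covers only one line, so selectivity with sox10 must be established here.

We will not reject the route because injected concentration × injected volume / body volume falls below bath concentrations. Blood carries the bolus to the heart before it spreads, so local exposure may be much higher. Likewise, tissues that are permeable to the drug may receive too little for ablation.

Groups of about eight larvae will receive vehicle or graded doses, once or daily. Loss will be 1 − treated mean / vehicle mean, using background-corrected mCherry in heart, cartilage and spinal cord. We will select the smallest exposure that depletes the heart and lower it if other sites fade.

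To test sparing, group size will be 16 × (standard deviation / smallest important difference)², and off-target confidence intervals must exclude unacceptable loss. Laser ablation, with separate controls, will provide an independent check on recruitment.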